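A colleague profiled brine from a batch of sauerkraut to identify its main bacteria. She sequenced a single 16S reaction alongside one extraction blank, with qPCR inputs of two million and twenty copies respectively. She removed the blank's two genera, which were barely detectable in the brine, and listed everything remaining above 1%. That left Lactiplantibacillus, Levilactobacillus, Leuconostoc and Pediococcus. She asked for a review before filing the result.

File the list as it stands. With two million templates in the reaction, a genus at 1% represents roughly 20,000 copies, about a thousand times the whole blank.

A lone blank can mislead when samples contain very little bacterial DNA, because single reagent molecules arrive at random and can then look like community members. Here, those molecules would fall far below her reporting threshold. Removing the two trace genera cost her no major organism either. Her routine check was adequate, and further filtering or repeat amplification is unnecessary.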